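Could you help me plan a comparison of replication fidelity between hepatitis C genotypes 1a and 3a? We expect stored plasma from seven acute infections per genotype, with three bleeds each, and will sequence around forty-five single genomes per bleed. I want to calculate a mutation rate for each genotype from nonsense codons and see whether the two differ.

Build the comparison on events per patient. One nonsense codon can appear in multiple genomes and bleeds during acute hepatitis C. At your sample size it most likely arose once, so tallying every copy could let one patient make a whole genotype look error-prone.

1. Tabulate each stop's position, patient, bleed and flanking bases.
2. Pull out sites that look edited, such as G-to-A changes at tryptophan codons. In HIV-1 cellular DNA, APOBEC3 generates identical stops independently, and merging can remove most of them. Rate such sites separately, combining copies only with evidence of a common ancestor.
3. For other repeats, multiply genomes sequenced by the usual rate of that substitution. If the copies far outnumber this and belong to one patient, score one event. Otherwise, handle the site separately too.
4. Divide each patient's events by the stop-producing opportunities sequenced at the retained sites.

Whether merging brings you closer to the true rate is still open, so show the every-copy rates too. Base your genotype test on the fourteen merged patient rates.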